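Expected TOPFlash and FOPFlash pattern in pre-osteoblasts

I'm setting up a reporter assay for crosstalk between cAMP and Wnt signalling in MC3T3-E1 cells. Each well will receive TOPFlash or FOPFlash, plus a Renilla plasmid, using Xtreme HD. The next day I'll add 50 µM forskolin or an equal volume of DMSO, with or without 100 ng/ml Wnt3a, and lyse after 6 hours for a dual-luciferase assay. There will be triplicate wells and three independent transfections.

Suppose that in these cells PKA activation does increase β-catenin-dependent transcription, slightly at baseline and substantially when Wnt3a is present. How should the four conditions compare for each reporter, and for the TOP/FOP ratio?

Your signal requires β-catenin to accumulate, enter the nucleus and drive luciferase production through the TCF sites. Six hours could fall short of the peak, but β-catenin builds up within roughly one to three hours of Wnt3a addition, leaving time to make measurable enzyme. The early harvest should limit the size of the response without changing the order.

Forskolin could also affect light output independently of TCF, through the reporter backbone or the Renilla promoter, particularly if that is the cAMP-responsive CMV promoter. A modest Renilla rise could hide the small baseline gain in TOP/Renilla. However, it would lower FOP/Renilla by the same factor and cancel in TOP/FOP. Shared effects on the minimal promoter or firefly luciferase turnover should largely cancel too, given matched reporters.

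You should therefore expect TOPFlash to be lowest with DMSO, slightly higher with forskolin alone, clearly higher with Wnt3a alone, and highest by a substantial margin with both. FOPFlash should stay low and roughly flat, apart from any general forskolin shift appearing with and without Wnt3a. The TOP/FOP ratio, calculated from Renilla-normalised values for each condition, should follow the same order as TOPFlash, with the combined increase exceeding the sum of the two separate increases.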